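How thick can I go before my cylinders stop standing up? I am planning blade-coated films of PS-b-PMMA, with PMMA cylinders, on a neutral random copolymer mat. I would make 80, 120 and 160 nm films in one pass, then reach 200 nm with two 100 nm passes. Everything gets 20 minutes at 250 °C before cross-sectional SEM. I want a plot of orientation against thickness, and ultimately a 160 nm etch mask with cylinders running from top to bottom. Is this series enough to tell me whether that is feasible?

Your series would lead you to reject a mask that you can make. A single 160 nm coat of this material gives randomly oriented cylinders, whereas two 80 nm coats give vertical cylinders through the entire film. Twenty minutes at 250 °C does not remove that difference. Your plot also switches coating method at its last point, so you could credit thickness with something the second pass did.

It may be that a weak boundary lets each coat start ordering as its own thin film, or the orientation may trace back to solvent exposure and drying. You can choose the coating route without settling that.

For the mask, proceed as follows.

1. Prepare 1–3 wt% polymer in toluene. Set the gap near 50 µm and adjust the blade speed within 15–35 mm/s to get an 80 nm dry film.
2. Let it dry, then apply a second 80 nm coat.
3. Confirm that the first coat remains largely intact, since toluene can redissolve it. Measure thickness after each pass, and adjust the settings if the total falls well short of 160 nm.
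4. Anneal for 20 minutes at 250 °C and inspect a cross-section. A top view cannot show whether the cylinders reach the substrate.

This recipe depends on PMMA being the minority block. Polystyrene cylinders stand up in one coat and lie down in two.

For the plot, hold the number of coats constant along each curve. Before pooling the two methods at another thickness, such as 200 nm, make a few films each way at the same measured total thickness, anneal them together and compare cross-sections. If they match, the methods are interchangeable for that recipe only. If they differ reproducibly, keep them separate and specify whichever gives the structure you need.

For your 160 nm mask, use two 80 nm coats.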